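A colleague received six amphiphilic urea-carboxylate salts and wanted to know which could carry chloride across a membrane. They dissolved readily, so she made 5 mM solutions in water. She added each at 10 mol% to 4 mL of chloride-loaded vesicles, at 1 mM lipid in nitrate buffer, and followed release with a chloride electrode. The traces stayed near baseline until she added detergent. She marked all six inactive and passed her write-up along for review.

Dissolving a soluble salt in water is normal practice, but it leaves these negatives unsettled. Such salts self-associate, and some that move chloride when delivered from DMSO give no significant electrode response from plain water.

She should remake all six at 5 mM in neat DMSO and pipette them straight into stirred vesicles, with no intermediate dilution in buffer. Her 10 mol% dose takes 80 µL. Since half-maximal efflux can require more than 15 mol%, she should then try larger volumes of the same stock. Each needs a matching DMSO blank, and solvent leakage sets the ceiling.

The evidence covers one compound family, and experience varies between labs. Some members are about as potent from 95:5 water/ethanol as from DMSO in a pH-gradient assay, and nobody knows why the outcomes differ. She should therefore compare all three solvents on representative salts, holding assay, dose and vesicle batch constant and subtracting blanks. The revised write-up should give the stock solvent and concentration beside each result.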